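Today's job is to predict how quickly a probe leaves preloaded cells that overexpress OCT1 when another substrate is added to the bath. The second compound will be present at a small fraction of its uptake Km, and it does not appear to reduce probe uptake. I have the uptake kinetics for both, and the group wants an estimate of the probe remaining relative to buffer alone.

I cannot infer a small effect from low external occupancy or absent uptake inhibition. The added substrate may accumulate and hinder export, so retention could roughly double within two minutes. That figure rests on thin evidence, and other pairs may stimulate efflux or do nothing. To find out, I will preload for 60 minutes, wash twice, and add buffer with or without the compound. I will divide treated by buffer probe content at 0, 0.5, 2, 5 and 10 minutes, with empty-vector controls alongside. Ratios rising above one mean slower efflux.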